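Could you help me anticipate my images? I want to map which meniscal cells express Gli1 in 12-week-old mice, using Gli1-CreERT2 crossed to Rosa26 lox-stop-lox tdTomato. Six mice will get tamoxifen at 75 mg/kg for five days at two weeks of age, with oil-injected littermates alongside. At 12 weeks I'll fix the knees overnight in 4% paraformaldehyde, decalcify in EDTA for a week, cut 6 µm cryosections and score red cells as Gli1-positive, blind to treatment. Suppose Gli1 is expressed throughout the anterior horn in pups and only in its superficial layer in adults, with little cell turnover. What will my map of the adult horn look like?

The step that decides your images is the tamoxifen pulse. It sends CreERT2 into the nucleus of cells expressing Gli1 at two weeks, where it permanently removes the stop cassette. From then on, tdTomato is driven from the Rosa26 locus, whether or not Gli1 stays on. Tamoxifen and its metabolites linger for days, perhaps a week or two, but cannot report expression at 12 weeks. With little turnover, the deep cells labelled in the pup will still be there, and still red, long after switching Gli1 off.

The label could also appear without tamoxifen, because CreERT2 can leak and tdTomato reporters recombine readily. To fill the horn, however, leakage would have to affect a large share of cells, whereas scattered cells are much more likely. Your oil controls will measure this, provided they are housed apart from treated pups to avoid tamoxifen transfer. Clean controls would not show that red cells currently express Gli1.

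The remaining treatments are unlikely to reshape the pattern. Tamoxifen acts on oestrogen receptors and can alter growing bone, but that would hardly confine labelling to the meniscal surface. Paraformaldehyde adds some autofluorescence, which is usually weak beside tdTomato, and EDTA decalcification followed by cryosectioning generally preserves the protein's fluorescence well.

Your map will show red cells throughout the anterior horn, both deep and superficial, with some mosaicism from incomplete recombination. It will record the pup's Gli1-expressing cells and their descendants, so scoring them as Gli1-positive adults would hide the real superficial restriction. To map adult expression, give tamoxifen at about 11 to 12 weeks and collect the knees a few days after the last dose, or use Gli1 RNA in situ hybridisation or a Gli1-lacZ reporter. Keep the two-week cohort as a lineage trace for comparison.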